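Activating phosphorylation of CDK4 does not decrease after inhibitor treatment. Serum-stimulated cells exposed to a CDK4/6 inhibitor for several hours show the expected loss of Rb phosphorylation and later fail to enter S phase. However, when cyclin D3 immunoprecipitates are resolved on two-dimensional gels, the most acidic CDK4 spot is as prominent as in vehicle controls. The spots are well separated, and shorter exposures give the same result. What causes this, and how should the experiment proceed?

This is the expected result in a cyclin D3 immunoprecipitate. Palbociclib and related inhibitors occupy the ATP site of CDK4, whereas the activating Thr172 phosphate is added by a separate CDK-activating kinase. CDK4 can therefore remain phosphorylated while inhibited. Palbociclib can lower phosphorylation of p21-bound CDK4, but it appears to leave the phosphorylated complexes p21-free, and cyclin antibodies capture both pools. The loss of Rb phosphorylation and S-phase entry shows that the drug is working.

Continue with the same dose, and handle the measurements as follows:

1. Use phospho-Rb relative to total Rb, together with EdU incorporation, as the measure of inhibition.
2. Quantify the acidic spot as a fraction of all CDK4 spots on unsaturated exposures from three experiments. This describes the cyclin D3-bound pool, so split each lysate between cyclin D3, cyclin D1 and p21 immunoprecipitations, reporting CDK4 recovery too. Expect any decrease in the p21 sample, though other inhibitors or p21-poor cells may behave differently.
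3. If the spot's identity has not been established in these cells, treat half an immunoprecipitate with lambda phosphatase, which should shift it to the more basic position. A phospho-Thr172 antibody can confirm the site.
4. For a control with less phosphorylated CDK4, include roscovitine throughout stimulation if the cells express p21. Otherwise try serum-starved cells, allowing for their potentially lower cyclin D3 recovery.
5. To test whether the phosphorylated kinase is p21-free, deplete p21 and precipitate cyclin D3 from the supernatant, where it should remain.

A kinase assay on the cyclin immunoprecipitates may show normal or increased activity because the drug washes out, so add inhibitor back to a parallel reaction. Cells can likewise resume Rb phosphorylation after washout, so keep the drug present until harvest.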